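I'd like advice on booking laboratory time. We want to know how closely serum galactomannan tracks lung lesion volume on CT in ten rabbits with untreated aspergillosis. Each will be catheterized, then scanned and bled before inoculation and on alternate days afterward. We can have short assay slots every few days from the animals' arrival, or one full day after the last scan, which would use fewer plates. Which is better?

Think about what the first measurement is for. Besides anchoring a curve, it tells you whether a subject can show the change you want to study. An individual whose signal is already near the top of the range may reveal little as disease advances, and knowing that helps most while you can still choose another.

In your case, the signal is the galactomannan index, which is persistently high in some rabbits that have never been inoculated. The explanation is unknown, and a clear first scan won't tell you their serum values. Such a rabbit would pair high readings with both healthy and badly damaged lungs. That would weaken the relationship, and you might conclude that the marker tracks lesions poorly. With the single final day, you could discard those animals, but their surgery and scans would have contributed nothing to the comparison.

Take the short slots, and make sure that they cover the period before inoculation. Use the first during acclimatization, before catheters go in. Decide the cutoff beforehand, starting at 0.5 and checking it against your uninfected animals. Use another slot to retest positives on fresh serum, and replace those that remain high. Book one more within a day before inoculation, and inoculate only after reading it. You can then save plates by running all the later sera together, blind to the scans.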